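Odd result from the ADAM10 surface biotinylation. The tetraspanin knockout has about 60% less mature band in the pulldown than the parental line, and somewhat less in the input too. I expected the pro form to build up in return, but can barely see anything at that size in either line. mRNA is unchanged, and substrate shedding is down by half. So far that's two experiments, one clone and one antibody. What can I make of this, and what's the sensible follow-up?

Your result fits the tetraspanin supporting ADAM10 trafficking or stability, particularly if it's a TspanC8 (Tspan5, 10, 14, 15, 17 or 33). Lower surface protein and shedding with unchanged mRNA make a coherent case, though still a preliminary one.

The missing pro form doesn't undermine it. The precursor is often scarce, can be degraded when retained in the ER, and should barely appear in a surface pulldown. Your antibody may also detect it poorly.

Reduced ER exit is my first bet, followed by faster turnover of mature protein, then a clonal effect. I'd work in this order:

1. Re-express the tetraspanin and test a second clone or knockout pool, with at least three independent experiments. Rescue of surface ADAM10 and shedding is the key result, and flow cytometry on live cells is the quickest readout.
2. Calculate surface relative to input for the mature band on your existing blots. A similar ratio in both lines suggests less mature protein overall, while a lower ratio in the knockout suggests redistribution too. Use transferrin receptor as a recovery control and a cytosolic protein to check for leaky cells.
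3. Blot 30 to 50 µg of lysate with a C-terminal antibody, expecting pro at about 90 to 100 kDa and mature at 60 to 70 kDa. Confirm the bands by ADAM10 knockdown, and enrich on concanavalin A beads if they're faint.
4. If rescue works, biotinylate and chase for up to 24 hours. Faster loss in the knockout, reversed by about 100 nM bafilomycin, points to lysosomal turnover. Equal decay points to reduced delivery, which a metabolic pulse-chase with Endo H can test directly.

Add 10 mM 1,10-phenanthroline or about 5 µM GI254023X to the lysis buffer. Mature ADAM10 digests itself after lysis, and standard EDTA-free cocktails won't stop it, which could distort your 60% figure.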